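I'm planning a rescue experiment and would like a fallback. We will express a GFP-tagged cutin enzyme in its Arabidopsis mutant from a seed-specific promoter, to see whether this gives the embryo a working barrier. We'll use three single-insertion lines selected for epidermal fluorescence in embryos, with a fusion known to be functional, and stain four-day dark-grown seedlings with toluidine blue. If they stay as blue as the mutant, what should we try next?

Most people would suspect a silent or inactive transgene, but you are selecting for expression of a functional fusion. I would look instead at the delay between the event you care about and your test of it. Something can work when first made and give out later, so a late test may condemn a sound beginning.

Here the enzyme is supplied in the seed, but the cuticle is judged after days of rapid growth, which may strain it. Blue seedlings could make you discard lines whose embryos are sealed. Even the untransformed mutant might have dye-tight embryos, leaving nothing to rescue at that stage.

Before building another construct, stain embryos of wild type, mutant and all three lines. Dissect them from siliques of equal age, once they have expanded to fill the seed and before they dry, and check that stages match. Going earlier hides differences, since even wild type only begins to resist dye around mid torpedo, long after its surface looks covered. Use 0.05% toluidine blue with 0.4% Tween 20 for one minute, then five rinses. Rescue should appear as stained mutant embryos beside pale transgenic ones.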